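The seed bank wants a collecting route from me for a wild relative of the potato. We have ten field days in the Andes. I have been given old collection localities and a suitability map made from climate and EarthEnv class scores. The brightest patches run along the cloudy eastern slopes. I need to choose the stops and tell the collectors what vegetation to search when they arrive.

The natural first move is to connect the highest-rated pixels and copy search instructions from the response curves. But EarthEnv values mix cover with agreement among maps, and cloudy slopes are often mapped badly. I might be planning a tour of places where the maps conflict.

So I'll first see whether contrasting classes all lower suitability while none raises it. Then, most importantly, I'll map the top class score in every pixel, counting land classes the model left out and ignoring open water. I'll lay that beside suitability and compare old localities and proposed stops with background points, my only yardstick for what counts as low.

If the stops have low maxima, I won't tell anyone to search edges or skip forest. Those pixels could hold mosaics, unclassifiable vegetation or errors, so I'll inspect independent high-resolution images before committing days. I can't tell the size of the problem from these layers.

I'll also refit using only climate, then with canopy structure instead of land cover, and compare area, overlap and AUC. Stops that persist get provisional priority.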